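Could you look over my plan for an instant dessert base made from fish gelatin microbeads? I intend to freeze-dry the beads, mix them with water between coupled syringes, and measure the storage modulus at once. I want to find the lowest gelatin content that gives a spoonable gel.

Check your drying first. High vacuum slows wetting severalfold in uncrosslinked porcine type A beads, delaying gelation. If freeze-drying affects fish gelatin similarly, you could overestimate the amount needed.

Freeze-dry half a batch, and air-dry the rest for 24 hours at 25 °C and about 25% relative humidity. Time a 20 µL droplet's absorption on each, then compare stiffness with and without a 60-minute soak before mixing. A lag that soaking removes means slow hydration, while a persistent one suggests lasting change. Keep freeze-drying for this instant product only if there is no lag.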